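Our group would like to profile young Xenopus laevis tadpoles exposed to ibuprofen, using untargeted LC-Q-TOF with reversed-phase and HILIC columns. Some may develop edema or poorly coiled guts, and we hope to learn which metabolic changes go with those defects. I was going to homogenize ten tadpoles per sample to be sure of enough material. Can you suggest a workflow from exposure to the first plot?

Aim for one scored tadpole per sample, and compare that with your ten-animal preparation before committing. In five-day zebrafish, a single larva can produce about as many quality-filtered features as ten, and severely malformed drug-exposed individuals have different profiles from the others. Homogenizing mixed tadpoles would sever the connection between defect and chemistry that you want to study.

1. Run the comparison first, since coverage differs among labs and is not established as equal in tadpoles. Take about five singles and five pools of ten from one clutch at your collection stage. Add blanks, repeat injections and dilutions of each type. Examine which features pass, how reproducible they are, and whether your priority metabolites are among them.
2. Expose embryos individually, with controls from the same clutch. Note edema, gut coiling and hatching as well as deaths. Freeze 8–12 survivors per condition one by one, spanning healthy and malformed animals, or more if pools prove necessary.
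3. Start from the zebrafish extraction, adjusting the dilution if these larger animals overload the instrument. Freeze-dry each animal, bead-mill in 500 µL of 80% isopropanol, and spin down. Load 20 µL on reversed-phase and 4 µL on HILIC.
4. Accompany each batch with blanks, aliquots of a pooled reference at one tadpole equivalent, and a 50–200% series of that reference.
5. Require a reference median at least 2.5 times the blank median, a rising dilution response with R² above 0.64, and reference relative standard deviation below 60%. Features must also show up in at least 80% of dilution samples and of tadpole samples.
6. Scale intensities to the batch's reference median, followed by the median of same-clutch controls.
7. Plot principal components with the defects labeled, and see whether the worst cases create the separation.

Let the first step set your sample size. If singles capture your priority metabolites with acceptable variation, use one tadpole per tube. If they fall short, add only as many as needed, all sharing the same defect.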